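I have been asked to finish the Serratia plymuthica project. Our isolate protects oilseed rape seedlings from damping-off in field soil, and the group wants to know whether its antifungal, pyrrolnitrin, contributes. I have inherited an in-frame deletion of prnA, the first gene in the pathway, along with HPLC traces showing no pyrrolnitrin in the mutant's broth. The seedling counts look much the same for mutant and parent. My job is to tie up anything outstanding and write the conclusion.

What do those traces establish? The mutant cannot make pyrrolnitrin alone in broth. It still has PrnB, PrnC and PrnD, though, and in soil it has neighbors. If one of them leaks an intermediate, my strain might finish the molecule and protect the seedlings with it. More pots would only repeat that ambiguity.

First I'll map the pathway and mark stable intermediates that might enter the cell. The latest candidate is aminopyrrolnitrin, which PrnD converts to the product.

Next comes the step that matters most. I'll delete prnD in frame in the same parent, then compare parent, prnA mutant and prnD mutant in the same field soil.

I'll also grow all three with and without aminopyrrolnitrin, measuring both fungal inhibition and pyrrolnitrin by HPLC. That needs solvent and intermediate-only controls, and a dose that inhibits nothing by itself. If I can't get the compound, I can start with wild-type extract diluted until it is inactive alone.

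Then I'll read the experiments together. If only the prnD deletion weakens protection, and feeding restores product in the prnA mutant but not the prnD mutant, pyrrolnitrin probably contributes and is being finished from outside precursor. If both deletions turn out to weaken protection, internal synthesis is likely. If neither does, pyrrolnitrin is probably dispensable in this soil.

Before trusting a difference, I'll complement prnD and compare root colonization. I'll also look for intermediate and product in the rhizosphere, because rescue in a flask only shows what the cells can do. Any donor in a cross-feeding test must be unable to make pyrrolnitrin itself.

The evidence for this kind of bypass in soil is thin, so I shouldn't assume it happens here. For now I can write that prnA is dispensable for protection and that the role of pyrrolnitrin is unresolved.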